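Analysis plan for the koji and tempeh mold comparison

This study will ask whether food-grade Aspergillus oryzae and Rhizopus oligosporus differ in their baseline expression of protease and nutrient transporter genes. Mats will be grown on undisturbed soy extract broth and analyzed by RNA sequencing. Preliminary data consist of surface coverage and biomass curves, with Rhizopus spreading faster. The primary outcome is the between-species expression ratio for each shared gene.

A hasty comparison could report nitrogen scavenging as an inherent species trait, since biomass still climbs after free amino acids are exhausted. Half may vanish by 20% coverage. We will therefore stage every culture by the free amino acid concentration in its filtered, protein-free broth, divided by that in unused broth. Separate pilots will locate harvest sizes leaving roughly half or more. Only dishes retaining 40–70% will be sequenced, with similar levels required across species. Because this window is untested, we will check whether expression varies with the fraction remaining.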